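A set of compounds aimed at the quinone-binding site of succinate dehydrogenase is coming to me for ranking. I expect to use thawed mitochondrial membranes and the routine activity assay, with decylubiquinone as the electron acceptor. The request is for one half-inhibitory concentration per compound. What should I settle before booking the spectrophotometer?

My acceptor could influence the ranking. It alters bixafen's apparent potency in freeze-thawed HEK293 cells and honeybee mitochondria, though that doesn't tell me how my compounds will respond.

I'll start with succinate:cytochrome c reductase, which works without a quinone supplement. Each compound gets replicates near half inhibition, with and without 80 µM decylubiquinone, corrected for malonate blanks and compared with matching solvent controls. A parallel run on glycerol-3-phosphate will screen for complex III inhibition. If the percentages agree, quinone can stay in that assay. If they diverge, I'll remove it or specify its concentration with every result.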